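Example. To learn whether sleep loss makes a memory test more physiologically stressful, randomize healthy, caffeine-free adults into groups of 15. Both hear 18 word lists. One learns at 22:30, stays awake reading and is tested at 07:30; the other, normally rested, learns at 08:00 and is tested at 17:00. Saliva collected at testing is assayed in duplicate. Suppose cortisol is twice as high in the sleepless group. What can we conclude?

I first need to ask what cortisol would do in these groups if sleep loss had no effect. One is sampled at 07:30, near the daily peak, and the other at 17:00, well down the daily decline. In ordinary adults, morning salivary cortisol is roughly two to four times the late-afternoon level, sometimes more. The clock only needs to supply a factor of two to explain this result, and it easily can. Randomization doesn't help, because testing time is assigned along with sleep loss.

Would staying awake remove that difference? The sleepless group won't have the extra surge that follows waking, but the underlying early-morning rise is driven by the circadian clock and persists without sleep. Staying up might add some cortisol of its own, although that effect is generally smaller and less consistent than the daily swing. I can't extract it from these numbers.

I also notice that a single sample gives me a level, whereas the question concerns a response to the test. Salivary cortisol takes roughly 15 to 30 minutes to peak after a stressor begins, so saliva collected at testing may largely reflect the state people arrived in. Without a baseline, I can't tell whether the test raised cortisol in anyone.

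I can conclude only that cortisol was higher in sleepless people at 07:30 than in rested people at 17:00, most likely mainly because of time of day. This doesn't show that sleep loss makes the test more stressful, nor does it rule that out. I would have both groups learn at 22:30, let one sleep, and test both at the same hour, perhaps 10:00, at least two hours after the sleepers wake. I would collect saliva before testing and about 15, 30 and 45 minutes after it starts, then compare the changes, ideally against a matched session without the test.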